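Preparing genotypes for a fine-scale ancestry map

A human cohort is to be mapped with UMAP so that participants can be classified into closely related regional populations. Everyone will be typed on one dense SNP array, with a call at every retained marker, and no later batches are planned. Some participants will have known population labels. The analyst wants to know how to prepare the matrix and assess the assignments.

The deciding detail is that the map will come from UMAP. It builds a graph of neighboring individuals from the supplied data and never learns to match corrupted copies of one person. There is therefore no augmentation to get wrong.

That choice arises with contrastive encoders. When a small one learns dog clades from dense SNPs, hiding markers gives about four times the held-out error of randomly flipping alleles, and hiding more is no cure. Flipping should lead in that setting. Applied to this matrix, it would merely distort who is near whom.

Nor does this cohort call for a change of method. For fine classification of complete human genotypes, UMAP and t-SNE are more accurate than that encoder and much quicker. They lose about half their accuracy when new samples have simulated chip gaps at 20% of markers, filled with the commonest genotype, whereas the encoder trained with flipping and masking barely suffers. This cohort will have no such samples.

Follow the standard procedure.

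1. Carry out the usual sample and marker quality checks, including checks for duplicates and close relatives.
2. Code each observed genotype as 0, 1 or 2, counting the same allele in everyone.
3. Hold out some labeled participants, keeping relatives on the same side of the split.
4. Fit any customary preprocessing, such as reduction to principal components, on the training participants, and then fit UMAP.
5. Project the held-out participants through the same steps, and classify each by the three nearest training neighbors.
6. Score the assignments by regional population, since good continental separation can conceal local confusion.
7. Repeat with different seeds to see how much the score moves, and report that spread with the accuracy.

Proceed with UMAP on the genotypes as called, without flipping or masking them.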